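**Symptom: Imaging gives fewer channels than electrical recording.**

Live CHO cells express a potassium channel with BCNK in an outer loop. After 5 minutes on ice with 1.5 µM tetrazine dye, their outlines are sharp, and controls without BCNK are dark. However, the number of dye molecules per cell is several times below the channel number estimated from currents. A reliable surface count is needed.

**Likely cause:** Most sites may be unlabeled, however sharp the staining. Solution rate constants overpredict labeling on cells, where a 1-2 minute burst is followed by a much slower climb. A yield near one fifth is plausible.

**What to avoid:** Do not chase saturation. Extra time, warmth and dye bring diminishing returns, and concentrations above about 1.6 µM can harm cells. An apparent plateau does not establish completion.

**Remedy:** Measure the yield.

1. Fuse eGFP to a cytoplasmic end of the BCNK-bearing subunit.
2. Unquench some dye with 500-fold excess BCNK for 30 minutes.
3. At your imaging settings, use fluorescence correlation spectroscopy on dye and eGFP solutions to find B, the count rate per particle.
4. Image 15-40 stained cells by photon counting, below detector saturation, and use one membrane mask for both colors.
5. Compute N = mean counts / (pixel dwell time × B). Divide the eGFP value by 0.8 for dark molecules.
6. Divide your dye count by N(dye)/N(eGFP), then by the tagged subunits per channel.

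**Scope:** The evidence is narrow and differs between labs, so verify the yield for your own channel, dye and cells.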